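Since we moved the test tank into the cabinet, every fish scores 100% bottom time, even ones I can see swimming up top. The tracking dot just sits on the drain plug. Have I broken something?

Nothing is broken. The tracker is almost certainly mistaking the drain plug for the fish, because the move changed the lighting or left it using an old background image. Try these in order:

- Capture a new background with the tank filled, no fish in it and the cabinet door as it will be during trials. Lock the camera's exposure, focus and white balance first, so the image stays matched.

- If the dot still sticks, adjust the detection threshold and object size limits until only the fish is picked up. Use background subtraction if the software is simply choosing the darkest object.

- If the fish looks faint, add diffuse light behind the tank to give a clear silhouette.

- If the plug still wins, hide it with white tape on the outside or mask it in the software. Keep the mask tight, or you'll lose real bottom time.

Redraw the zones and recalibrate the scale too, as the camera has probably shifted. Then run a spare fish and check that the dot follows it at the top, past the plug and while it is still. Marking the tank's position will help keep the background valid.

The scores since the move are invalid, but any saved videos can be retracked or scored by hand, which is better than retesting fish that now know the tank.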